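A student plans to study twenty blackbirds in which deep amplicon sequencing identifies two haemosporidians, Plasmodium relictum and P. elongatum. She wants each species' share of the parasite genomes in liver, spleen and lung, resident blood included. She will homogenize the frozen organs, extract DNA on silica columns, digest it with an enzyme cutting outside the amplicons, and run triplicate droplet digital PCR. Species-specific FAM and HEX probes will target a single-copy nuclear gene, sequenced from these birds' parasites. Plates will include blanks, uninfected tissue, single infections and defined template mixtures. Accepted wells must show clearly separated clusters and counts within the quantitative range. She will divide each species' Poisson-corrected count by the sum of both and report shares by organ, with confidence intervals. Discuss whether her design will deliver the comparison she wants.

Each positive droplet reports an amplifiable copy of the target gene, regardless of the parasite's stage or location. With a single-copy nuclear target, corrected counts therefore track genomes. A multinucleate meront contributes many copies, and parasites in an organ's blood vessels count alongside those in its tissue. Both facts would complicate a claim about parasite cell numbers or tissue preference, but she has asked for genome shares with resident blood included, which is what these counts represent.

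Could one species appear where it is absent? A probe might bind the other species' sequence, or fluorescence might spill between channels, but the single infections would expose either problem. Uninfected tissue tests for signal from host DNA, and blanks test for contamination. A third haemosporidian is a reasonable thought in blackbirds, although deep sequencing makes a substantial hidden contribution unlikely.

Signal could also be concealed. Sequence mismatches might cause one species to be undercounted, but the target was sequenced from these birds' own parasites. Competition in droplets containing both templates could obscure the rarer species, which the defined mixtures would reveal. Nucleated avian red cells add abundant host DNA, and liver and spleen can carry inhibitors. Column purification and digestion reduce inhibition and viscosity, while the requirement for separated clusters screens for remaining trouble. Digestion also leaves the amplicons intact, and extraction frees genomes from meronts so that they can partition independently.

Recovery may differ among organs, but losses common to both species cancel in the ratio, and homogenisation evens out patchy infection. Chronic infections may yield very few copies, especially of the minor species. Her quantitative range criterion guards against reporting those as precise shares, so some organs may yield no estimate, and the comparison will describe those that can be quantified.

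I am fairly confident that her design will deliver the comparison she wants. The risk of a materially distorted share looks low, because the plausible causes either cancel or would show in her controls. She should go ahead as planned.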